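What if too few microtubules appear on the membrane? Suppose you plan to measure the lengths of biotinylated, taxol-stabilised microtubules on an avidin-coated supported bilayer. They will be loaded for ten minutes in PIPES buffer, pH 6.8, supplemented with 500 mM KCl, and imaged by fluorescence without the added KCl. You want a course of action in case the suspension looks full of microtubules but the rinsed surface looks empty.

Examine the loading salt before spending more tubulin. Biotinylated actin at pH 7.5 coats avidin bilayers heavily within minutes in 50 mM KCl, but barely attaches in 1 M. Microtubules in PIPES at 500 mM need their own test; if they respond similarly, adding more would leave the real obstacle untouched.

1. Prepare one pair of chambers with your intended buffer and another with 50 mM KCl. Keep the PIPES concentration modest in the latter, since it adds ionic strength.
2. Saturate one chamber per pair with free biotin after the avidin coat.
3. Load for ten minutes, wash each with its own loading solution and count microtubules.

If a blocked surface is covered, regard binding in that buffer as nonspecific and try neutravidin first. If all surfaces are sparse, verify the reagents and then try neutravidin.

Retain your intended buffer if it gives good coverage with a bare control, and load at 50 mM if only that passes. Recount after changing to imaging buffer. Try neutravidin if the microtubules detach, and measure their lengths if they remain.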